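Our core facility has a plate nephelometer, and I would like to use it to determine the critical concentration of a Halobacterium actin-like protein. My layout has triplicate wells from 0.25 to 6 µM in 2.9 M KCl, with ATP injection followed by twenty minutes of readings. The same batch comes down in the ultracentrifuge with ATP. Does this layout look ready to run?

What stands out is that your wells contain a dilute haloarchaeal actin with no crowding agent. Polymer that sediments under those conditions can still be invisible by scattering, and switching to plates is unlikely to rescue it.

Devote a first strip to 6 µM protein with and without 17.6% PEG 8000. Give each condition 3 mM MgATP, with parallel ADP and protein-free wells. Choose a PEG level that separates ATP clearly from both controls, including zero if that suffices. Reject conditions that grow KCl crystals, which also scatter.

Replace the twenty-minute run with a three-hour incubation at 37 °C, sealed against evaporation. Take an endpoint and a later reading to establish stability. Subtract wells containing the same PEG, then fit a flat baseline joined to a rising line. Their junction is the apparent critical concentration, and several dilutions should lie beneath it.

These starting conditions come from one actin measured at right angles, so validate your plate result against a pelleting series without PEG.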